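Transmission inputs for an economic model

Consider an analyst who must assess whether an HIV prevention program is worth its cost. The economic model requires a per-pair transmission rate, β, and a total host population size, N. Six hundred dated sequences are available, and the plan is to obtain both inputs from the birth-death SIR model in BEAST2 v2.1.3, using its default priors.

On idealized simulated epidemics, this setup converges yet typically returns about a tenth of the true β and five times the true N. Such errors would carry into the costing. Because laboratories' results differ, first run the setup on several comparable simulated alignments and compare its estimates with the known values.

By default, obtain both inputs through approximate Bayesian computation with a tree-shape kernel, scoring candidate parameters by how closely their simulated trees match the observed one. Carry the resulting intervals into the economic model, alongside BEAST2's removal and sampling rates.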